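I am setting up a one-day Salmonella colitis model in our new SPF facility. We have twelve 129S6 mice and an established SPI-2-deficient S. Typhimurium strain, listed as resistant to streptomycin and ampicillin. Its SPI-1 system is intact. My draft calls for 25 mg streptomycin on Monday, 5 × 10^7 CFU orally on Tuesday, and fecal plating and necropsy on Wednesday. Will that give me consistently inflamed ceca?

Calling Wednesday's high counts a success would mistake colonization for colitis. Despite intact SPI-1, streptomycin can leave these mice almost uninflamed on day one.

Change Monday's treatment to a single oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water, 24 hours before infection, after verifying the listed resistance. This can raise day-one fecal lipocalin-2 about a hundredfold, although support comes from few colonies. Try a few mice first. Lipocalin-2 should be low before Tuesday's inoculation and far above 200 ng/g on Wednesday, with cecal histology in agreement.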